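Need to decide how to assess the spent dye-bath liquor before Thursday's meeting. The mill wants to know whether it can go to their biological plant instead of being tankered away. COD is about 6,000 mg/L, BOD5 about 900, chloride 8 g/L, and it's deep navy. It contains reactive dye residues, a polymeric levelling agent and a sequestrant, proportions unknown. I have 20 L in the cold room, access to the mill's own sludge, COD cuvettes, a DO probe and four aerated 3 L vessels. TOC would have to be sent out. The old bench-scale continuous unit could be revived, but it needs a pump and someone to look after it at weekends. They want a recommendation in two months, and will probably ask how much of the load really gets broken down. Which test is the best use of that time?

I'd run a Zahn-Wellens test (OECD 302B) with the mill's sludge, followed by COD, with oxygen uptake measurements alongside. It suits your equipment and leaves time for a repeat.

First spend a day checking inhibition. Compare the oxygen uptake of acetate-fed sludge with and without neutralised liquor, at the expected plant dilution and stronger, including the test concentration.

Then set up two test vessels, a sludge blank and a diethylene glycol reference, each holding 2 L. Dilute the liquor about sixfold in mineral medium to 1,000 mg/L COD, or further if inhibitory, and add 1 g/L washed sludge solids. Keep them at 20 to 25 °C, pH 6.5 to 8 and above 2 mg/L DO, replacing evaporation before sampling. Measure filtered COD and colour at the start, three hours, day one and then two or three times weekly for 28 days. The reference should reach 70% within 14 days. Chloride will still be about 1.3 g/L, so check your cuvettes' limit and match the salt in the blank.

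COD removal includes adsorption, so it won't by itself tell the mill what is broken down. A drop by three hours suggests adsorption, but a clean result doesn't exclude it, since dyes or fragments of the levelling agent may bind later and look like degradation. Run a 28-day BOD on well-diluted liquor, with seed blanks and nitrification inhibitor, and compare it with COD for a conservative estimate of breakdown. If you can borrow pressure-sensing BOD bottles, use those with 100 to 500 mg/L sludge solids and enough headspace oxygen for both liquor and sludge, so you get oxygen uptake and COD removal from the same bottles. Your BOD5 accounts for only 15%, and I'd expect much of the colour, and possibly the polymer and sequestrant, to survive.

On Thursday, ask for the liquor volume, plant flow and discharge limits, because residual COD, colour and salt after dilution will probably decide this. Poor removal in 28 days argues for continued tankering or pretreatment, while good removal supports a gradual trial feed, since the plant has far less contact time. Revive the continuous unit only if the result is borderline and the savings justify weekend cover.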